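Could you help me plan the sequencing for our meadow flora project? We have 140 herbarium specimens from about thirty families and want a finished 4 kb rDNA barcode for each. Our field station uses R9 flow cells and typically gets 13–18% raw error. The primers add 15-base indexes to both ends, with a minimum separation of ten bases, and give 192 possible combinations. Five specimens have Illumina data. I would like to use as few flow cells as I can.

The usual economy is to accept four edits per index and trust the consensus to absorb strays. Unfortunately, heavily miscalled indexes, indels and matches to adjacent sequence defeat the ten-base spacing. Plants get mixed, and the finished barcodes can be around ten times less accurate. Budget for strict matching instead.

1. Leave your 52 spare combinations empty as controls.
2. Assign reads only when both indexes match within two edits. Give primers their own tolerance.
3. Sequence until specimens have 100 or more reads after quality and length filtering. Expect to keep perhaps a third of what loose matching would assign.
4. For anything under 30 reads, try three edits, then resequence.
5. Screen each bin for foreign taxa, then assemble and polish.

These settings rest on limited evidence, so calibrate on the first flow cell. Raise the tolerance stepwise and stay below the point where the empty combinations' share jumps. Repeatedly subsample your five reference specimens at several depths, too. Buy more sequencing if consensus error has not flattened at your planned coverage.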